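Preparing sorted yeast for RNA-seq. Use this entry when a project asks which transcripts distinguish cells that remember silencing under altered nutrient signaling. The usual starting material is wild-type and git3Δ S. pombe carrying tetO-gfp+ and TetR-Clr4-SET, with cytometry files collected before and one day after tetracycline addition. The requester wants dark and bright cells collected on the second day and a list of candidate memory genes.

1. Examine the untreated files before booking the sorter. Although git3Δ lowers Epe1, it can weaken initial silencing here, unlike epe1Δ. The evidence is thin, so check your own isolate.
2. Place the off gate at the 99th percentile of GFP-negative cells. Compare full histograms with silenced wild-type and unsilenced controls, because percentages can hide shifts.
3. If baselines match, calculate final off fraction divided by initial off fraction, compare by doublings, and proceed.
4. If git3Δ starts brighter, report defective initial silencing and unresolved inheritance. Do not submit late dark cells as a memory population. Their starting state is unknown, so the gene list could reflect unequal silencing or slow division. Normalizing cannot fix what went into the tube.
5. If a separate dark peak exists, consider sorting it before release. Check H3K9 methylation by ChIP and follow it with and without tetracycline. Any later sequencing describes only that subset.
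6. Measure Epe1 by immunoblot, because RNA-seq will miss reduced translation. Test its function at a boundary reporter, remembering that spreading does not demonstrate inheritance.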